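What does it mean when a cell carries no label? In developing mouse cortex, neurons that a tracer fails to mark are often assumed to project within the forebrain. Yet small injections miss the earliest-born cells, and misfiling them can reverse the apparent birth order. Any label with a selective blind spot can erase a whole subgroup.

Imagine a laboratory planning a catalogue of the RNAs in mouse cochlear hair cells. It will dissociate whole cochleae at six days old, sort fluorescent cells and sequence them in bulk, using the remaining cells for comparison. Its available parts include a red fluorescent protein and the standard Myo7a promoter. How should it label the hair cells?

Here too, a label decides membership, and anything it misses joins the opposite camp. With that promoter as the tracer, many outer hair cells would share the fate of the early neurons. Their genes would be underrepresented, or even credited to other cell types.

Although MYO7A protein occurs in all hair cells, the promoter mirrors only its canonical form. Inner hair cells glow brightly, apical outer hair cells faintly and basal ones hardly at all, apparently because they start the gene elsewhere. The laboratory should use another driver, such as Gfi1-Cre with a CAG stop-cassette reporter. Before sorting, it should check day-six tissue against MYO6 staining, scoring both hair cell types in every turn and noting any other labelled cells.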